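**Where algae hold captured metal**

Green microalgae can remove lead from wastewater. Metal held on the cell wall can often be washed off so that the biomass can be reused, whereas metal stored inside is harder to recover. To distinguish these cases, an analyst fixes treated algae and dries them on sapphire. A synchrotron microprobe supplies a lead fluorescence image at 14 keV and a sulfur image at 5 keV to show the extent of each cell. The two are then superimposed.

A hurried overlay can assign wall-bound lead to the interior. It is tempting to establish the outline before looking for the metal, but fixed, dried cells can contract during the 5 keV exposure. The wall then carries its lead inward, and the later image shows a ring inside the old boundary. Registration on a substrate fiducial is no cure, since the cell has changed shape while the fiducial has not.

Dose is a plausible, though unproven, cause. In a thin specimen it is proportional to photon fluence × photon energy × mass energy-absorption coefficient. At equal fluence, this gives about ten times more dose at 5 keV than at 15 keV. The essential precaution is thus to **measure the metal first and the outline last**.

1. Photograph the algae before irradiation, and reserve separate cells for focusing and dwell tests.
2. Select the lowest energy that yields a good metal peak. For lead, 14 keV serves.
3. Map lead in every selected cell, retaining complete spectra, before lowering the energy. If native elements already define the boundary, no further scan is required.
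4. Otherwise, map at 5 keV with just enough dwell to resolve the edge.
5. Photograph the algae again, compare diameters and inspect for distortion in the slow scan direction.
6. Fit the spectra, register the images and compare the outline with zinc from the lead scan. For a mismatch beyond about one beam width, cut the dose or adopt the boundary from zinc or the first photograph.
7. Correct for Pb Mα at 2.35 keV, which overlaps S Kα at 2.31 keV. Subtract the Pb Lα image, scaled using a sulfur-free lead standard, only where the images align. Elsewhere, outline with phosphorus.

Observations of shrinkage are qualitative, and laboratories disagree about it. Order may also matter less under cryogenic conditions or at much lower dose. Map a spare alga twice to learn how your own material behaves.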